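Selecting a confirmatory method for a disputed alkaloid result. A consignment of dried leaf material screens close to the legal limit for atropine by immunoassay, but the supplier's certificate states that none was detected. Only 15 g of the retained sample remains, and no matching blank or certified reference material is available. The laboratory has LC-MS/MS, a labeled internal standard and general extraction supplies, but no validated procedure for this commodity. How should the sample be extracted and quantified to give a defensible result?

Use an acidified aqueous methanol extraction with isotope dilution LC-MS/MS, and verify it by standard addition to the sample itself. The labeled standard corrects for losses and suppression, while standard addition removes the need for a matching blank.

Rehearse on a similar leaf first, and agree the protocol with the supplier. Finely mill and mix all 15 g, then seal 5 g for a referee laboratory. Weigh seven 1 g portions, leaving three unspiked and spiking four at 0.5, 1, 2 and 3 times the expected content. Add labeled standard to all and let them stand for 30 minutes. Shake each with 10 mL of methanol/water/formic acid (75:25:0.4) for 30 minutes, centrifuge and dilute fivefold with aqueous mobile phase. Re-extract one unspiked residue, allowing for retained liquid, because good spike recovery doesn't prove that native atropine was fully extracted. If signals are weak or interfered with, clean up on mixed-mode cation exchange and evaporate the ammoniacal eluate promptly, since atropine hydrolyzes in base.

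Quantify against solvent standards containing the same internal standard, with a procedural blank. Monitor m/z 290 to 124 and 290 to 93, requiring retention within 0.1 minute and an ion ratio within 30% of the standards. The standard addition result should agree within its uncertainty. Measure scopolamine too, as it may contribute to the immunoassay response or the legal limit. An ordinary column measures both hyoscyamine enantiomers together, so say that in the report.

Report the mean, recovery, quantification limit and expanded uncertainty, describing the method as verified on this sample. Under the usual decision rule, declare noncompliance only if the result minus its uncertainty exceeds the limit. If the two estimates disagree or legal action is likely, send the reserve to an accredited laboratory.

Finally, ask for the supplier's detection limit and sampling records. A few Datura fragments can contaminate a lot very unevenly, so both findings may be genuine, and only representative resampling can settle the status of the whole consignment.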